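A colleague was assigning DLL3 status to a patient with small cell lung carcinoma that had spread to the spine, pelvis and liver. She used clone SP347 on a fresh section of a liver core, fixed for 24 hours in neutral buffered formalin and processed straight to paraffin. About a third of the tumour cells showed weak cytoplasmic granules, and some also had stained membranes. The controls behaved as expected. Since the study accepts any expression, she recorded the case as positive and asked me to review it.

Her call is right. Membranous SP347 staining becomes suspect when tissue has spent a day or two in formic/hydrochloric acid, which can stain negative cells falsely as well as weaken true signal. A bone block with only membranous staining after that treatment would be held as indeterminate. This patient has bone disease, but the stained core came from liver and was never decalcified. Granular cytoplasmic staining is the expected pattern, and membranes can stain alongside it in routinely processed tumour. The weak intensity meets the study's rule, so release the case as positive.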